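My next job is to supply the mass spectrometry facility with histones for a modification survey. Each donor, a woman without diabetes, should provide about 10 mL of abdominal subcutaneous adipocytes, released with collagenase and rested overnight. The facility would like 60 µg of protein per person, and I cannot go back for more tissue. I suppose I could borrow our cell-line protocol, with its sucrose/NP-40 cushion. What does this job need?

Every spectrum will come from protein that survives my preparation, so recovery comes first. Pelleting adipocyte nuclei gives uneven yields. Putting whole cells into acid gives two to three times as much protein, keeping essentially all H3 and most H2B. I can expect around 100 µg, roughly two-thirds histone by staining, though shared bands can flatter that figure.

I'll drain the cells, add 0.33 M sulfuric acid and immediately give five Dounce strokes. One packed-cell volume is my starting guess, which I'll confirm by blotting equal cell equivalents of cells and extract for each histone family I need.

After 10 minutes at 250 × g, I'll remove only the oil, then rotate the pellet and aqueous layer together for 2 hours at 4°C. I'll spin cold at 100,000 × g for an hour, bring the supernatant to 25% trichloroacetic acid and leave it on ice overnight. Another identical spin and four ice-cold acetone washes finish it.

H3 tail signals can be weak, so I'll check peptide coverage and try chromatography should it fall short. I'm dropping the cushion.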